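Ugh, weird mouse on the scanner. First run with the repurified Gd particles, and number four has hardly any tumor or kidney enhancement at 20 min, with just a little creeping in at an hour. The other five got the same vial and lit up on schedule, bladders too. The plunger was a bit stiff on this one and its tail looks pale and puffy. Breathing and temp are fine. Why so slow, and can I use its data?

Almost certainly the injection missed the vein. The stiff plunger and pale, puffy tail indicate extravasation, and the late enhancement is material slowly absorbing from that depot. A quick tail scan should confirm it, though concentrated Gd can look dark.

Exclude this run from kinetics and uptake analyses, since the intravenous dose is unknown, and record it as a failed injection. The other five show the prep works.

Check the tail daily, and call the vet for darkening, ulceration, pain or persistent swelling. If your protocol allows, redose once it has healed and signal is back to baseline, using the other lateral vein nearer the base. Warm the tail, place a catheter and test with saline first, stopping at any resistance or blanching.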